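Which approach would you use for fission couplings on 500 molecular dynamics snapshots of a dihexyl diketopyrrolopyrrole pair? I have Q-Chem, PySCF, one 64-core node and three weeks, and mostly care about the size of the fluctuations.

I'd use a fragment-based diabatic model in PySCF, built from each monomer's HOMO and LUMO, with two local excitations, two charge-transfer (CT) states and the triplet pair. It takes some scripting, but cheaply captures the changing overlap that drives most of the fluctuation.

1. Replace the hexyls with methyls, without reoptimising the cores. Chains lying over the partner's π core may affect the coupling, so if you see any, rerun a few such snapshots untrimmed and lengthen the caps throughout if the change matters against your spread.
2. Calculate the matrix elements using monomer Hartree-Fock orbitals, Löwdin orthogonalisation and the dimer Fock matrix, with cc-pVDZ and density fitting.
3. Include CT mediation, calibrating the state energies separately because Hartree-Fock gaps are poor. Let the CT energies vary with geometry, and diagonalise if they approach resonance, where perturbation theory gives false spikes.
4. Time ten snapshots, then run sixteen four-core jobs at once, memory permitting. Even at two hours each, 500 take under three days.
5. Check about 20 snapshots spanning the range against RAS-2SF in Q-Chem.

If the trends disagree, or you'd rather avoid scripting, use RAS-2SF/6-31G* with diabatisation on 100 snapshots. That gives the standard deviation to about 7% for independent, roughly Gaussian samples.

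Report the mean, standard deviation and root-mean-square coupling, the last being what enters an averaged golden-rule rate. Fix each monomer's orbital phases against a common reference first, since arbitrary sign flips inflate the spread and taking absolute values can shrink it.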